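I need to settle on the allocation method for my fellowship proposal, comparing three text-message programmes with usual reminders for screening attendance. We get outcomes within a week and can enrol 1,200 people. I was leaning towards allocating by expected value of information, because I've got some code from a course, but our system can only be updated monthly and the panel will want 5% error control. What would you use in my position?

I'd use a two-stage design that drops the weaker programmes, with ordinary randomisation within each stage. It captures much of the benefit of adapting, needs just one system update, and has established error control. Value of information allocation can work monthly, but it needs extensive simulation to calibrate, and the extra gain is likely to be modest.

Randomise the first 600 equally, 150 per arm, in blocks stratified by site and previous attendance. At the next monthly update, keep usual reminders and the programme with the best attendance, and split the remaining people equally between them. That gives up to 450 per arm for the final comparison, against 300 in a fixed trial. Allow for those enrolled while you wait for outcomes and the update, as they reduce this gain.

Because you picked the winner, an ordinary final test would be too generous. Prespecify a drop-the-losers critical value, or an inverse normal combination test with Dunnett adjustment and closed testing, to hold familywise error at 5%. The R package rpact supports the latter. Simulate no effect, one effective programme and several similar ones, and plan a bias-adjusted estimate for the winner.

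Check the detectable effect before committing. With attendance near 50%, two-sided testing and 80% power, you could detect roughly 11 percentage points, against 13 with a fixed design. Differences between reminders are often only a few points, so this may be the panel's main concern. If you expect about five, even two arms of 600 would be underpowered, and I'd seek more participants or frame the study as selecting a programme for a larger trial.

Choose fixed equal allocation with Dunnett's test if recruitment will finish within two or three months, or if you need good estimates for all three programmes. Value of information is the better choice if developing the method is itself a fellowship aim. Otherwise, your course code would make a useful simulation comparator. If that code drops arms, familywise error can exceed 5% even with all 1,200 enrolled and one final test, probably because a paused arm keeps a misleading early estimate. Simulate it under no effect and lengthen the initial period of equal allocation until it meets 5%, before tuning any early stopping.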